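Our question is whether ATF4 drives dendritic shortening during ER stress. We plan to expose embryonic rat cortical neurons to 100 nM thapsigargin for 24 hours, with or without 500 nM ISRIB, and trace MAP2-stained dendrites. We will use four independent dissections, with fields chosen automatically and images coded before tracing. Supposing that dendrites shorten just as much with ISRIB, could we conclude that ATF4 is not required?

Most reviewers would first ask about biased tracing, but automatic field selection and coded images take care of that.

What concerns me is that adding a drug is standing in for removing a protein further down the pathway. An upstream inhibitor can relieve one consequence of a signal and spare another, depending on the cell. A negative result then says nothing about the spared component, because it was there all along. If ATF4 remains in your ISRIB-treated neurons, you could dismiss the very factor that shortens their dendrites.

That is a real possibility at your doses. Over several hours, ISRIB can partly restore translation in rat cortical neurons while their ATF4 stays close to fully induced, even as it suppresses ATF4 in adjacent non-neuronal cells. The reason has not been established and laboratories disagree about the effect, so you need to look before drawing that conclusion.

Add an ATF4 antibody to your MAP2 stain, fix at about 6 and 24 hours, and quantify nuclear signal above background in MAP2-positive and MAP2-negative cells separately. Include vehicle and an arm with thapsigargin plus 2 µM GSK2606414, since inhibiting PERK should lower neuronal ATF4 even where ISRIB does not. Check whether CHOP and heme oxygenase 1 persist as well. If ATF4 and these targets remain high with ISRIB, report only that ISRIB did not protect dendrites, and test the requirement for ATF4 by knocking it down.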